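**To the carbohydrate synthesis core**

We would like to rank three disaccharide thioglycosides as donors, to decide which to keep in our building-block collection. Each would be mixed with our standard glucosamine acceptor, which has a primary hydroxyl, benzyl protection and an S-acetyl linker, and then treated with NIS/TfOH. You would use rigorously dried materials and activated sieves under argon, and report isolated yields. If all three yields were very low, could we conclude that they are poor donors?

**Reply**

Water would be the first suspect for most readers, but your drying arrangements make it an unlikely explanation. The weakness is that every test shares a component that may itself respond to the triggering reagent. If a common component is being consumed on the side, all the candidates look bad together, and their agreement says little about any of them.

Your common component is the acceptor, whose thioester is probably attacked by the same sulfur-seeking promoter that activates the donors. The yields would understate what the donors can do, and you might discard three useful compounds. Seeing the acceptor disappear wouldn't prove that it had coupled, either.

So that conclusion wouldn't follow. A thioester-bearing acceptor can give almost no product when premixed, with either NIS/TfOH or p-TolSCl/AgOTf, even from a donor capable of about 70% when activated beforehand. We suggest treating each donor on its own at −78 °C with 3 equivalents of AgOTf and 1.0 of p-TolSCl. We would confirm its consumption by TLC, add 0.9 equivalent of acceptor, and warm to −20 °C over an hour. A sound donor should then give a product of the right mass with its S-acetyl intact. If one still fails, we would check whether its activated form survives until the acceptor is added before you write it off.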